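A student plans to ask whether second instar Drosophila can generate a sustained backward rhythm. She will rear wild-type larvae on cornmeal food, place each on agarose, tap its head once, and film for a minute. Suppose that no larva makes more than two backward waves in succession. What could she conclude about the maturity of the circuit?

The design tests a capacity for prolonged activity with a momentary trigger. In any such test, the response may end because its prompt has ended, however capable the machinery.

Here the tap is gone before the first wave finishes. Even third instars rarely exceed two backward waves unprompted, so she might wrongly declare a competent circuit immature.

A better test borrows a known, though unexplained, effect: third instars make 3–10 consecutive backward waves when one filament of dental floss is tied around the thorax and left on. Its effect on younger larvae is untested. She should pilot loops that indent without cutting or halting peristalsis, and film for 1–2 minutes, with tied third instars as positive controls. Failure in second instars would remain ambiguous, but repeated bouts of three or more waves under the tie would establish the capacity.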